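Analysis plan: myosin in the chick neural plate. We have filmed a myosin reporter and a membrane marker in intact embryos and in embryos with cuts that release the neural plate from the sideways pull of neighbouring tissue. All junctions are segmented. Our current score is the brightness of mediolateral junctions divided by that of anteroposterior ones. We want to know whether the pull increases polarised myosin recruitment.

The pull runs along our scoring axis, so it could raise the ratio merely by turning bright junctions. We will therefore fit each cell's junction intensities against angle, I(θ) = m + a·cos2θ + b·sin2θ, and calculate A = √(a² + b²) before averaging. Recruitment will be judged from A and dA/dt in stage-matched movies, with embryos as replicates. Direction, ½·atan2(b, a), will be analysed separately. Because findings on pull-driven recruitment are mixed, we will check in our tissue whether any ratio difference also appears in A.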